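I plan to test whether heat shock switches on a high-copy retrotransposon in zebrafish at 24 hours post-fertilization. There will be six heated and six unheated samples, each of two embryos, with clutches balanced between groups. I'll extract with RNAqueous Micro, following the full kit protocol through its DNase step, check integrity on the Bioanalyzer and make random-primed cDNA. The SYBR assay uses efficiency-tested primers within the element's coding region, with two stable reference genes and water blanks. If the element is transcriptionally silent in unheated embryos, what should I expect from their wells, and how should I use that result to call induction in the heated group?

A silent element supplies no transcript, but its coding sequence is still present in genomic DNA, and primers within that region amplify DNA and cDNA alike. The expected signal therefore depends on how much DNA survives extraction.

Two embryos at 24 hours contain on the order of 50,000 cells. Assuming, for illustration, 1,000 amplifiable copies per cell, each sample starts with 50 million DNA targets. If the column and DNase together remove 99.9%, about 50,000 remain. Putting a fiftieth of the sample into a well delivers 1,000 copies, enough for a Cq in the middle to high twenties. The copy number and removal efficiency are guesses, but even a hundredfold less carryover would leave detectable template.

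The planned checks would not reveal this. Water blanks contain no embryo DNA, the Bioanalyzer cannot see such traces, and the melt curve would show the correct product. The reference genes would look normal because their transcripts vastly outnumber their few genomic copies. Balanced clutches control inherited copy number, but not differences in digestion between tubes. Residual DNA could easily vary severalfold, obscuring a modest induction or making a fold change largely a measure of cleanup.

The unheated wells should thus be expected to amplify even if the element is completely silent, and they cannot serve alone as either a zero or an expression baseline. Each of the twelve RNAs needs a matched reaction without reverse transcriptase, at the same input. A gap of about five cycles means DNA contributes only around 3% of the signal, whereas no gap means no detectable transcript.

Induction should be called only if the heated samples clearly exceed their own no-RT controls and their reference-normalized signal, after subtracting that background on a linear scale, exceeds that of the unheated group. If the unheated samples match their no-RT controls, the result should be reported as transcript rising above the detection limit, since a fold change would have little but leftover DNA in its denominator.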